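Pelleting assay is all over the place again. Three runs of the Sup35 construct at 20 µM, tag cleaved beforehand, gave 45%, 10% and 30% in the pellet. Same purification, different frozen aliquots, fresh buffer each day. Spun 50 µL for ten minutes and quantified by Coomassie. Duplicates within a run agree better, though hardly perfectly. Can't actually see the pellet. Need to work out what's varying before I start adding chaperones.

My best bet is that the aliquots or daily buffers differ, since runs disagree more than duplicates. Handling an invisible pellet probably explains the rest.

1. Aliquots may carry different amounts of aggregate or cleave differently. I'll pool enough for the series, clear it in high salt at 20,000 × g for ten minutes, remeasure concentration and check cleavage by gel.
2. Sup35 condensation is sensitive to pH and salt. I'll make one buffer batch and check pH in a mock final mix, including storage buffer.
3. Time and temperature may be drifting. I'll fix the cleavage time and the wait afterwards, since some prion-like domains only start assembling hours after the tag is off. Then I'll assemble for exactly 20 minutes, and incubate and spin at 25 °C with the same g.
4. I may be losing pellet or leaving supernatant. I'll use low-binding tubes, hinges outward, take the top 25 µL, and compare it with an unspun total within Coomassie's linear range.

The quickest test is three aliquots in two independently made buffers, in duplicate, on one day. Whichever the variation follows is the culprit, and if everything agrees, I'll suspect timing or temperature. A high-salt control will show background aggregation and tube losses.

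Chaperones can wait until three runs agree within about five to ten percentage points. If they won't, I'll run an overnight time course in capped tubes to see whether the pellet is still growing, check for fibrils with thioflavin T, repeat gel filtration, and try turbidity plus microscopy.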